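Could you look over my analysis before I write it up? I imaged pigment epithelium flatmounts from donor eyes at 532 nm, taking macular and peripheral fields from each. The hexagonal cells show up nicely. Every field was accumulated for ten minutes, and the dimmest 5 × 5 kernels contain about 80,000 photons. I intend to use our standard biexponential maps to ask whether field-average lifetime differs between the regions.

A decay histogram builds up one photon at a time, and its late bins fill most slowly. In living eyes, where exposure is restricted, a kernel may collect only a few hundred photons. Its fitted lifetime can then be shorter than that from a whole cell's pooled photons, perhaps because the tail is poorly represented.

Your dimmest kernels have 80,000 photons, so that shortage is absent. Segmenting cells would add little to a field average, and your standard maps are appropriate.

1. Keep the kernel size, estimator, and instrument response handling the same for both regions.
2. Fit two exponentials and inspect the residuals as you normally would.
3. Calculate τm = a₁τ₁ + a₂τ₂ using fractional amplitudes, and average over intact tissue in each field.
4. Take the macular minus peripheral difference for each donor, and report the mean difference with a confidence interval across donors.

Experience with pooling differs among laboratories. For a quick check, fit the summed decays of a few cells, which should closely match your maps at these counts.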